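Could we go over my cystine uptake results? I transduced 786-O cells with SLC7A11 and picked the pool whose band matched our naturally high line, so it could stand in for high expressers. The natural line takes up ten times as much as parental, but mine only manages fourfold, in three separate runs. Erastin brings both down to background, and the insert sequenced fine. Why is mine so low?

Added SLC7A11 tends to give less uptake than the same amount of endogenous protein, probably because it must compete with other transporters for CD98hc (SLC3A2) to reach the surface. Make several stronger pools and choose the one whose erastin-sensitive uptake matches your natural line, even if its band looks too strong. At fourfold, your current pool models a moderate expresser.

If uptake still falls short, or you want to confirm the cause:

1. Compare CD98hc and surface-biotinylated SLC7A11 in both lines. If your pool has less surface SLC7A11, co-express SLC3A2 and repeat the uptake, even if CD98hc looks plentiful.
2. If surface levels match, measure intracellular glutamate, which drives the exchange. Give both lines fresh medium with 2 to 4 mM glutamine a few hours before assaying.
3. Recheck the band match with a lysate dilution series, since saturation can hide a 2.5-fold difference, and normalise uptake to protein.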